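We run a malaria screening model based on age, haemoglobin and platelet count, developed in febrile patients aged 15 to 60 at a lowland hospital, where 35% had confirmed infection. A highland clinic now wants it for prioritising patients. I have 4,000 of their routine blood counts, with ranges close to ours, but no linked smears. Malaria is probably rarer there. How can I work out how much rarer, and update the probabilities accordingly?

Budget for diagnostic testing at the clinic, because the 4,000 counts cannot reliably tell you its prevalence.

Averaging your predictions would pull the answer towards 35%. Expectation-maximisation and confusion-matrix inversion try to undo that pull, but assume that blood values among infected and uninfected people are unchanged between sites. Altitude raises haemoglobin, so that is doubtful despite the similar ranges. If mean scores for the two groups are 0.25 apart, an unrelated shift of 0.02 imitates eight points of prevalence. The size and direction of your actual error can only be learned from local diagnoses.

1. Limit the model to ages 15 to 60. Outside them it may order patients badly, which rescaling cannot cure.
2. Measure prevalence π by expert microscopy or PCR, matching your original reference test, in random or consecutive eligible patients. Ignore their scores when selecting them. Use n = 3.84π(1 − π)/d² for a 95% margin d. A planning guess of 15% and a margin of 0.04 require about 310 people.
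3. Until results arrive, regard the probabilities as uncalibrated and their mean as a loose guess. Try prevalences from perhaps 5% to 30% and see whether priorities for action change. Keep expectation-maximisation as a side check only, since a tight bootstrap interval says nothing about its bias.
4. Turn each probability p into z = ln[p/(1 − p)] + ln[π/(1 − π)] − ln(0.35/0.65). The updated probability is 1/(1 + exp(−z)).
5. Examine calibration plots and deviance for the old and updated probabilities, ideally in confirmed patients not used to estimate π. Improvement is not guaranteed. If errors persist, fit a new intercept and slope to the original log-odds, or retrain locally.
6. Pick the action threshold from highland results, weighing missed infections against workload.

Carry the interval for π through to the risks, and repeat the sampling when transmission changes with the rains.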